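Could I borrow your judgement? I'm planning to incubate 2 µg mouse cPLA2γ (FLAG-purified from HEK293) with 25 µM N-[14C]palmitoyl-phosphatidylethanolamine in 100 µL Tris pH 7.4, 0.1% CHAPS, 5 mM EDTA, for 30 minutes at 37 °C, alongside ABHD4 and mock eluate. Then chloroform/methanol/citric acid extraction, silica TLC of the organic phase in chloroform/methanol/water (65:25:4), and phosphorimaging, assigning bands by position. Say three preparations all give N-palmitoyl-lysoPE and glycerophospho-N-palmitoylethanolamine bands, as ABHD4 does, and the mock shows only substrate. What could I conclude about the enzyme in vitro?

Let me follow the label first. It sits in the amide-linked palmitoyl chain, so removing one ester-linked chain gives radioactive N-palmitoyl-lysoPE, and removing the second gives radioactive glycerophospho-N-palmitoylethanolamine. Cutting the amide would instead release labelled palmitate, and a phospholipase D reaction would give N-palmitoylethanolamine. Both of those run high in your solvent, whereas each O-deacylation makes the product more polar and slower. With ABHD4 generating the expected products on the same plate, assigning the bands by position is reasonable.

The doubly deacylated product is fairly water-soluble, so I wonder how much reaches the plate. The citric acid favours its recovery in the organic phase, though some may stay behind. That loss would make you underestimate the second step, but it couldn't create a band, so it matters only if you want rates or product ratios.

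Could something else be doing the hydrolysis? The mock shows that neither the incubation, the extraction nor proteins that stick to the FLAG resin produce these bands. A contaminant would have to accompany cPLA2γ specifically in all three preparations. That is a much less likely explanation than cPLA2γ itself, since these are the kinds of ester cleavage expected of an enzyme with phospholipase A and lysophospholipase activities. Activity in 5 mM EDTA, where free calcium is negligible, also fits its lack of a calcium-binding C2 domain.

You could conclude that, in vitro, purified mouse cPLA2γ removes both O-acyl chains from N-palmitoyl-PE without needing calcium, forming N-palmitoyl-lysoPE and then glycerophospho-N-palmitoylethanolamine, as ABHD4 does.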